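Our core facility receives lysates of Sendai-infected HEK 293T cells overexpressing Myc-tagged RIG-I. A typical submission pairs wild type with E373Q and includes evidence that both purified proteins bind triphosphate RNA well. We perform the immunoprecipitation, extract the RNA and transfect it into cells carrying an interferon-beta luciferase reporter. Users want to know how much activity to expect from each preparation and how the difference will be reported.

Tell users to expect clear stimulation from wild-type eluates and essentially none from E373Q eluates. A roughly tripled RNA yield suggests one-third of the activity per nanogram, but only if viral capture is unchanged. Without ATP hydrolysis, RIG-I apparently remains stuck on plentiful host duplexes, leaving little protein for viral RNA. Binding assays with pure ligand miss this competition.

1. Request infected-cell controls expressing an irrelevant protein and an RNA-binding mutant. Their pulldowns establish the background against which E373Q must be judged.
2. Confirm each variant's defect. The warning concerns hydrolysis, whereas the ATP-binding mutant K270I recovers RNA about as stimulatory as wild type does.
3. Measure RNA yield, recovered protein, and the 28S:18S ratios of inputs and eluates. A shift toward 28S suggests that ribosomes are occupying the sensor.
4. Deliver equal masses, beginning near 250 ng per well of a 24-well plate, and include serial dilutions of wild-type RNA because the response may be nonlinear. Subtract background and calculate A as the equivalent wild-type mass divided by the mass delivered.
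5. Report A × Y, where Y is mutant RNA yield per protein divided by the wild-type value. This is the decisive number, since dilution leaves it near one and missing stimulatory RNA pushes it far lower. For background signals, use the detection limit to give an upper bound.
6. Assay viral RNA before and after pulldown, because mutant-driven interferon could have reduced infection. Also transfect a mixture of both eluates to reveal any inhibitor.
7. Supply ATP in any selectivity test with purified proteins. With no ATP or a non-hydrolyzable analogue, wild type holds ribosomes about as well as the mutant.

Do not promise a precise fold change. The mechanism is inferred, and the expectation is carried over from ISRE reporters, so these checks matter. Endogenous expression and other sensors require their own pilots.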